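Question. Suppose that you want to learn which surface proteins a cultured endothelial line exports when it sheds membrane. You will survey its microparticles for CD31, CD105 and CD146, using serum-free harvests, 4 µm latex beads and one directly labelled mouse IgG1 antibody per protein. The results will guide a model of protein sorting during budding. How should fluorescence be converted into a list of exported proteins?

Model answer. The survey compares several probes on one material and attributes their differences to their targets. But probes differ in off-target adhesion as well. A shared baseline leaves those differences in the data, where they can resemble a biological pattern.

Although all three antibodies are IgG1, they need not stick to particles as much as one another or as an IgG1 isotype control. The stickiest could put its protein on the list undeservedly, and the model would explain sorting that never happens.

An antibody can give signal above isotype and particle-free controls on microparticles lacking its antigen, so each needs a baseline of its own. For every marker, find cells confirmed not to express it, preferably of several types. One line may not serve for all three. Process their particles exactly like the endothelial ones, and stain equal amounts without changing clone, fluorochrome or concentration.

Since blocking cannot be assumed to protect latex, also put each antibody on blocked beads carrying no particles. Persistent background is a reason to try staining and washing before coupling, still with the negative particles alongside. List a protein only when its signal, less that of its negative particles, repeatedly exceeds the variation among those negatives. Record the others as undetected, which does not prove that they were excluded.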